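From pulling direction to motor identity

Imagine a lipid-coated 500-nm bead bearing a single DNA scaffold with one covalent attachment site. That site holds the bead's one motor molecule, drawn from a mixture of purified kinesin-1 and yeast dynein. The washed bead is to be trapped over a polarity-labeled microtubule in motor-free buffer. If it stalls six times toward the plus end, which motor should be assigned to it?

A stall arises when engaged motors pull a bead outward until the trap's restoring force balances them. Its direction therefore reports on the motors pulling at that moment.

Write the total number of motors as N = E + U, where E counts those engaged and U counts the rest. A trace accounts for the whole bead when U = 0. On lipid-coated beads loaded with rat brain or Dictyostelium motors, that cannot be assumed. They usually pull one way during a placement, yet many reverse after release and return, which is why they are retested. The unseen motors may be out of reach, or they may be excluded by the first team to bind.

Here the construction fixes N = 1. A stall requires E to be at least 1, so E = 1 and U = 0. Both explanations need a second motor, and this bead has none.

The ordinary reading from one placement thus holds. Kinesin-1 walks toward the plus end and dynein toward the minus end, so assign kinesin-1 and move to the next bead.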